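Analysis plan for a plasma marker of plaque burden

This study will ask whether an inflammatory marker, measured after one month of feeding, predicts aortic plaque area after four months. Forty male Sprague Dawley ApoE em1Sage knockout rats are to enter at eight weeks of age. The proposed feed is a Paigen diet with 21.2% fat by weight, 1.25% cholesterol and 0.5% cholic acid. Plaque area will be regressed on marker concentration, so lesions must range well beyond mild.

Confirm survival on the chosen feed before enrolling the forty rats. The proposed recipe kills young males of this line in about two weeks, before either measurement would be taken. Neither extra enrollment nor a missing-data adjustment can rescue a regression if the cohort is lost. The outcome is not uniform across labs, so local evidence will govern entry.

We will first seek our own records for this line, sex, starting age, diet and duration. Good survival will permit enrollment with monitoring. Diet-related deaths will require a different feed. Survival of wild-type rats will not qualify, since they tolerate this recipe.

Lacking such records, we will give three or four knockouts the feed for a minimum of four weeks, with matched knockouts on normal diet. Staff will record breathing and activity twice daily under approved humane endpoints. A healthy appearance partway through will not shorten the pilot, because deaths can be abrupt.

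Any death or distress will end the feeding. Rats reaching endpoints will be euthanized, and casualties will go promptly to necropsy. The first replacement to try will be a Paigen diet with 15% fat or a Western diet lacking cholic acid.

If every pilot rat stays well, the main study will open with normal-diet controls. Monitoring will continue, because a short pilot can miss uncommon or late deaths. All losses will be reported by diet and date alongside the regression.

The study statistician asks, "How much can we trust the milder feeds, and what if rats die on those too?"

Neither is established as safe, so each must pass the same check. The dependable option is normal diet, with 10% of calories from fat and no cholesterol or cholic acid. It avoids these deaths, but at six months of age it yields only mild aortic root lesions and no obvious plaque along the aorta. If both milder feeds fail, we will use normal diet and recast the question around early root lesions.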